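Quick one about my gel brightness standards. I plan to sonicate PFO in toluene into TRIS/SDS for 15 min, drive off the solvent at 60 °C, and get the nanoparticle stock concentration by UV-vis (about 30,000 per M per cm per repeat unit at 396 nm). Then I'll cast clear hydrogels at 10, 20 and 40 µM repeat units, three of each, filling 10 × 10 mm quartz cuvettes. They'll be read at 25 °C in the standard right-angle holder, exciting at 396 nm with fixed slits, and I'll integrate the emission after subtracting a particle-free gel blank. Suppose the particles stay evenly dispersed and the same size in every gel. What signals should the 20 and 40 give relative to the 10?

If these standards gave you a wrong calibration despite clear gels, matching triplicates and a clean blank, the place to look would be the light path. The particle-free blank corrects for gel background, but it cannot reveal light absorbed by the PFO itself. A right-angle holder collects mainly from the middle of the cuvette, so the excitation crosses about 5 mm of sample before reaching the region you observe.

For that loss to be minor, absorbance across the cuvette should be below about 0.1. Your coefficient gives 0.3, 0.6 and 1.2 at 10, 20 and 40 µM. The fraction reaching the centre is 10^(−A/2), or about 0.71, 0.50 and 0.25. Multiplying by concentration gives signals proportional to 7.1, 10.0 and 10.0. Going from 20 to 40 µM therefore doubles the emitter but halves the light reaching it, even with perfect dispersion.

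Reabsorption of emission could also trim the blue edge of the spectrum, where it overlaps the absorption tail. That should be a smaller effect, because PFO absorbs weakly across most of its emission band.

Expect both the 20 and 40 µM gels to give roughly 1.4 times the 10 µM signal, well short of two and four times. The exact values depend on your beam and collection geometry, and the 40 could even read slightly below the 20. For nearly proportional standards, cast at about 0.5, 1 and 2 µM, keeping absorbance at or below 0.06. If you need the present loadings, use thin gels with front-face collection, or measure each gel's absorbance and multiply its spectrum by 10^((Aex + Aem)/2) before integrating, treating that correction as approximate at 40 µM.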